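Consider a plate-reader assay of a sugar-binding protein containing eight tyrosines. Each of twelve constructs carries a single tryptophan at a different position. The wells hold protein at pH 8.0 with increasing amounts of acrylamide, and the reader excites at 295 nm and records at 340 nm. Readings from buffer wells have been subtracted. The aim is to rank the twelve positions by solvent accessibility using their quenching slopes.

Begin with what absorbs. A tyrosine's ionized fraction is 1/(1 + 10^(pKa − pH)). Here that is 0.3% for a pKa of 10.5, but one half if the protein lowers the pKa to 8. Tyrosinate absorbs at 295 nm and emits at 340-345 nm, so an unquenched well gives F₀ = W + Y, the sum of tryptophan and tyrosinate light.

At quencher concentration Q, each term falls with its own constant:

F = W/(1 + K_W·Q) + Y/(1 + K_Y·Q).

Expanding for small Q, with f = Y/(W + Y), gives

F₀/F ≈ 1 + [(1 − f)K_W + f·K_Y]Q.

The plot is still straight, but its slope can lie above or below K_W. Because f varies among constructs, the ranking can change.

We therefore need Y independently. Add wells of tryptophan-free protein at equal concentration, pH and gain. If they give negligible signal, f is near zero and the slopes stand.

Otherwise, they only approximate Y, since mutations can alter it. Remove Y optically by incorporating 7-azatryptophan, exciting at 310 nm and reading near 380 nm. Confirm that unlabelled constructs give no band and labelled ones bind sugar normally, then repeat the quenching.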